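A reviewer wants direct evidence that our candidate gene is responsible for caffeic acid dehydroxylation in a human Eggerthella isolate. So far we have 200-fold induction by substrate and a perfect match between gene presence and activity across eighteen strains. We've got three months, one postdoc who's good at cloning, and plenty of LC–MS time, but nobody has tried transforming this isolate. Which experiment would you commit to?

Commit to gain of function by expressing the candidate with its whole gene cluster in an inactive, transformable relative. A knockout would be excellent evidence, but making an untested isolate transformable could consume all three months.

1. In weeks 1 and 2, request Gordonibacter urolithinfaciens and the Balskus lab's cumate-inducible shuttle vectors, and confirm that the host lacks your activity. Ask for the hcdh deletion strain, since the wild type dehydroxylates dihydrocaffeic acid. Avoid E. coli, which rarely matures these molybdenum enzymes.
2. In weeks 3 to 7, introduce the candidate with its subunits and every co-induced neighbor, keeping them all transcribed. Even hypothetical and helicase-domain genes can be essential in this host, so omitting one risks a false negative. If several dehydroxylases lie in tandem, include that array's shared accessory genes, which sit at one end and may not be induced. Also make an empty-vector control and a construct lacking only the catalytic gene, which ties the result to your candidate.
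3. In weeks 8 to 10, incubate three independent transformants of each anaerobically with 0.5 mM caffeic acid, with and without inducer. Sample over 72 hours alongside your isolate and sterile medium, and confirm products against authentic standards.

Test dihydrocaffeic acid too, and monitor both m-coumaric acid and 3-(3-hydroxyphenyl)propionic acid. If your isolate reduces the side chain first, the right enzyme could look inactive on caffeic acid.

As a backup, electroporate the empty vector into your isolate and a few gene-negative strains early on. A transformable negative strain gives you a second host for the cluster with its native regulator, a construct worth running in Gordonibacter as a benchmark too. Gene-dependent conversion, together with your induction and strain data, should satisfy the reviewer, provided you claim that the gene confers activity and reserve necessity for a knockout.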